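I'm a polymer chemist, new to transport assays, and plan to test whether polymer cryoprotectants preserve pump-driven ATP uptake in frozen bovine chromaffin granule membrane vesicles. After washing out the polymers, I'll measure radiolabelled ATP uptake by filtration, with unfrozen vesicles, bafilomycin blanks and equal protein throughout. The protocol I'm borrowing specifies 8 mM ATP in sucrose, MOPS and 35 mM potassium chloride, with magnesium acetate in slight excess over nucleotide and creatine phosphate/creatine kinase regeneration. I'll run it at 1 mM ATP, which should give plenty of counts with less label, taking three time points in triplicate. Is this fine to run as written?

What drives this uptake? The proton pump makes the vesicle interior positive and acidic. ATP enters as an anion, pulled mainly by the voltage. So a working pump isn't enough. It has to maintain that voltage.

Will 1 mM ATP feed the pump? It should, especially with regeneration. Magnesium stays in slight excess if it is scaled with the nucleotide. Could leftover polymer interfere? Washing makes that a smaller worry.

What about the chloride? It can stimulate the transporter, and it also enters as a counterion, so it isn't just background salt. The borrowed 35 mM was paired with 8 mM ATP. Can I assume it suits 1 mM?

No, but logic alone won't give the direction. What has been measured in these vesicles, though not widely tested, is that uptake rises and then falls with chloride, and the peak moves lower as ATP is lowered. At 1 mM ATP it lies near 5 mM chloride. At 35 mM, much of the pump-driven uptake would be lost before any freezing damage.

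Is that just lost voltage? Apparently not. Most of the potential persists even at chloride levels that abolish uptake, and converting the pH gradient back into voltage doesn't rescue it. ATP might interfere with chloride binding, but that is only a guess, and free magnesium could play a part. The shift is established, while its cause is not.

So I wouldn't run this as written. Use your 1 mM ATP with 5 mM potassium chloride, and replace the other 30 mM with potassium acetate. Preparations may differ, so first check unfrozen vesicles at 2, 5, 10 and 35 mM chloride, each against a bafilomycin blank. Compare the polymers at the best of those, and retune chloride if you change ATP again.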